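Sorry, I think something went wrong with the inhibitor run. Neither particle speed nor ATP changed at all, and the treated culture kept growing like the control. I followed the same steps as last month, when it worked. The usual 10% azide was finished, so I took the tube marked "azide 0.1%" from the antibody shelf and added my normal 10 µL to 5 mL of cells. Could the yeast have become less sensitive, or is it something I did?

The yeast are almost certainly fine. That tube was 100 times weaker than your usual stock, so the cells got 0.0002% azide (about 30 µM) instead of 0.02% (about 3 mM), too little to expect an effect. It's an easy mix-up, as dilute azide is kept with antibodies as a preservative.

For the repeat:

1. Get or make fresh 10% sodium azide, which is 1 g in water to a final 10 mL. It is acutely toxic, so have someone trained help you weigh it in the fume hood, or buy it ready-made. Keep it away from acid and collect it as hazardous waste, never down the sink.
2. Add your normal 10 µL to 5 mL of fresh culture, alongside a control with 10 µL of water.
3. Check ATP or particle speed at your usual time before committing to the full run. If there is still no response, compare the medium's glucose and pH with last month's, since both affect how well azide works.

Don't compensate with more of the 0.1% tube. You would need over 1 mL, which would dilute the medium and add whatever buffer or protein it contains. Record this run as a 0.0002% treatment, and write the concentration on the cap of the new stock.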